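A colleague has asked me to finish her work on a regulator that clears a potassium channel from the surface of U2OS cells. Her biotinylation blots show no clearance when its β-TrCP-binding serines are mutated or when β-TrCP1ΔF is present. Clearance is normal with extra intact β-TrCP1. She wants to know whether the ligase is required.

The usual first move is to cite the agreeing blots. Yet both interventions disable one motif, so despite the inert control, I can claim only motif dependence. Clearance surviving siRNA would not prove independence either, since some ligase remains.

I will knock out both paralogs, add β-TrCP back, and compare wild-type with mutant regulator, normalizing to each line's regulator-free baseline. If wild type falls to mutant activity and add-back rescues it, motif-dependent clearance needs the ligase. Evidence elsewhere is thin and mixed, so our cells need their own test.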